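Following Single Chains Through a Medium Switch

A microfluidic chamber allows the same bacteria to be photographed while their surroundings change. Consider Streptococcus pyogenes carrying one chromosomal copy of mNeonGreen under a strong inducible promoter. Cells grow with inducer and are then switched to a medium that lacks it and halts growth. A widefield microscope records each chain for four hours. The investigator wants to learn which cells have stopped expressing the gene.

Without growth to dilute it, ordinary mNeonGreen persists long after synthesis ends. The reporter therefore needs a degradation tag, but degradation also dims the starting image. Choose for visibility first, and then take the mildest tag that decays enough during the recording.

In S. pyogenes, this means appending the species' full ssrA tag with an LDD ending. Although often used as a stable control, it gives a half-life near three hours and only slight dimming. The conventional ASV ending makes cells almost invisible, a much greater cost than its decay rate predicts. Cells that cannot be seen initially cannot be seen to fade.

These expectations rest on one strain and bulk decay measurements, so verify them in the chamber. Compare induced cells with a promoterless strain integrated at the same site. Then perfuse susceptible cells with 100 µg/mL spectinomycin and calculate k = −ln(F(t)/F(0))/t after subtracting background. The half-life is ln(2)/k. Include an untagged strain under identical illumination to reveal fading from bleaching. This reporter resolves shutdown over hours, but cannot distinguish differences of minutes.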